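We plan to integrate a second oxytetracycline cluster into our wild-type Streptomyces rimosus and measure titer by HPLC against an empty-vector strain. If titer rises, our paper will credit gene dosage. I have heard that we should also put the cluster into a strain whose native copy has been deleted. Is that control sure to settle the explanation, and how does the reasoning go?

It tests whether one relocated copy suffices, but may leave the mechanism open. Integration changes copy number and context together, so the gain of two-copy clones (D) over empty-vector clones (E) contains both changes. Your control (R) splits it:

D − E = (R − E) + (D − R).

The first term measures the relocated construct's gain, and the second measures what keeping the native copy adds. In wild-type S. rimosus, relocation can supply the whole gain, but labs' results differ across strains. Verify copy number and site, ferment several independent clones of each, and credit dosage for whatever D gains over R.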